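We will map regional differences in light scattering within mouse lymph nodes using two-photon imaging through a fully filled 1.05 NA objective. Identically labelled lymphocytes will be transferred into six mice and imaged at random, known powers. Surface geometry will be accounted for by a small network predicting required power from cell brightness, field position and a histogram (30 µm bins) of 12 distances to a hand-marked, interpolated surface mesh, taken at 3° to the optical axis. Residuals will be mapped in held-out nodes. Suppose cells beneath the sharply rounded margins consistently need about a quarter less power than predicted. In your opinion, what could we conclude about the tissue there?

We could not conclude that the marginal tissue scatters less. The shape of the node could produce this result even if its tissue were uniform.

A fully filled 1.05 NA objective in water delivers light at up to about 52° from the axis, and much of the power travels in the oblique rays. Distances taken at 3° sample almost none of that cone. For a cell 150 µm deep, they meet the surface within about 8 µm of the point directly overhead, whereas the illuminated patch has a radius of roughly 190 µm. After sorting into 30 µm bins, they give the network depth and almost nothing about curvature. Position in the imaging field does not supply that information.

At a rounded margin the surface falls away, so many oblique rays cross less tissue than they would at the same depth under a flat surface. Assuming a scattering length of roughly 50 to 100 µm, an effective path only 15 to 30 µm shorter would save a quarter of the power. That is readily achievable there. Held-out nodes have rounded margins too, so they would reproduce the error.

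Recalculate distances from the existing meshes at angles spanning the whole cone, use finer bins, and retrain. A marginal residual that survives would suggest lower attenuation, although absorption and aberration would still need separating from scattering.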